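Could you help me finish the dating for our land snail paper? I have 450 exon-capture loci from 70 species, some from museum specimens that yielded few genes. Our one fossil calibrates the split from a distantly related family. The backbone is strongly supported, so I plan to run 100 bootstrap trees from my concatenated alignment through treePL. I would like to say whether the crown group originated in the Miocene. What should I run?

Date several versions of your matrix. Processing distant outgroups and patchy specimens differently can change relative branch lengths despite a stable backbone, and bootstrapping one alignment misses that. Shifts of a third or more are possible, though evidence across groups is thin.

Make nucleotide and codon-aware alignments. Filter each at about 15%, 50% and 80% of loci per specimen, preserving taxa defining the crown and fossil nodes. Keeping the calibration constant, re-estimate branch lengths, cross-validate smoothing and date bootstraps for all six. Headline their sensitivity range, and claim the Miocene only if the defensible versions agree.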